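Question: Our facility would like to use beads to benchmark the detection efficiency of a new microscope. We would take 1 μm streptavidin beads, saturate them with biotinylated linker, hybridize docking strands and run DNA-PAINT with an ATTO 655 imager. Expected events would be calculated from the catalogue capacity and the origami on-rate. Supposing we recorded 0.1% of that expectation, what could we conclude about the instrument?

Best answer: Very little. Your reference value is what the standard could carry, and its active content has never been measured. When such a value goes in the denominator, everything missing or unreachable in the standard is charged to the detector.

Here the standard alone could explain the whole result. Beads made this way can offer imagers a few hundred sites against a nominal 3 × 10⁵, a gap of about a thousandfold. Crowding has been suggested as the cause, without a test. You could end up rejecting an excellent microscope.

Calibrate the batch first on an instrument you trust. Use HILO and an astigmatic lens to capture whole beads, starting with 500 pM imager for 30 minutes. Combine consecutive localizations into single binding events, and check that noncomplementary beads give far fewer. Run kinetic simulations over a range of site numbers, then invert them to assign each bead a count. Calculate the new microscope's expected events from that distribution, keeping the same buffer, temperature and assumed on-rate.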